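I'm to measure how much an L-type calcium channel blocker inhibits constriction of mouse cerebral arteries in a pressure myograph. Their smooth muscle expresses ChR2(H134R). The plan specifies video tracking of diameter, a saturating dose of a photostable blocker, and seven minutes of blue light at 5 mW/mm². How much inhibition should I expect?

Light destroying the drug is the obvious fear, but this one is photostable. What bothers me is that diameter won't tell me how constriction arose, and closing one path changes little if another is open. Certain membrane pumps normally reopen by splitting ATP, yet mutants unable to split it can reopen just as soon by reversing their closure.

My other path is probably calcium entering through ChR2. Brightly lit aorta contracts almost fully despite L-type block, and its cells also turn more alkaline. So I suspect I'd see little inhibition and undersell the drug.

I can't borrow aortic thresholds for these vessels. I'll run light-response curves from 0.01 to 7 mW/mm², with and without 1 µM nifedipine, checking that this dose nearly abolishes KCl constriction. Then I'll work where it removes at least 95% of the light response, exceeding 0.1 mW/mm² only if intracellular pH holds steady.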